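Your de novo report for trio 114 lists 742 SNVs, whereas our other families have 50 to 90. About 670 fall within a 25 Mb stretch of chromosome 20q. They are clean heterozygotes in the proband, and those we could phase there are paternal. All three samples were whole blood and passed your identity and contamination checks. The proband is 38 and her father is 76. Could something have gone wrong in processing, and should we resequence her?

I wouldn't resequence her. The likeliest explanation is that her father has a large blood cell clone that has lost part of 20q. Acquired 20q deletion is a well recognised form of clonal haematopoiesis at his age. If the clone lost the copy she inherited, his blood would look homozygous reference at sites where he is really heterozygous, and her ordinary inherited variants would be called de novo. That fits the clustering, clean heterozygosity and paternal phase, and would pass identity and contamination checks. Subtracting those 670 leaves about 72, in line with your other families, so there is no sign of a raised germline mutation rate.

The existing data should settle it. First, look the 670 up in gnomAD, where most should be known polymorphisms if they are inherited, unless those were already filtered out. Then plot his depth and allele balance along chromosome 20, directly or with MoChA. Reduced depth with strongly skewed allele balance indicates a deletion, while the same skew at normal depth indicates copy neutral loss of heterozygosity, which should have the same effect on calling. A few reads supporting her alleles in his alignments, including at rejected calls, would point to remaining normal cells. The clone would have to account for most of his blood DNA, so the signal should be obvious.

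If his chromosome 20 looks normal, the next step is to check his alignment and variant files for missing data in that interval and recall the trio. For independent confirmation, test a few sites in his nail clippings or cultured skin fibroblasts, where they should be heterozygous. Avoid saliva, which contains plenty of white cells.

For the analysis, the report should be amended to mask the interval and reduce her callable genome size accordingly. Any clinically interesting variant there needs testing in his nonblood DNA before being called de novo.

If confirmed, this should also go through your incidental findings process, subject to his consent. The deletion alone doesn't diagnose a blood disorder, but it is associated with myeloid neoplasms, and a clone this large merits a blood count and a haematology opinion.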